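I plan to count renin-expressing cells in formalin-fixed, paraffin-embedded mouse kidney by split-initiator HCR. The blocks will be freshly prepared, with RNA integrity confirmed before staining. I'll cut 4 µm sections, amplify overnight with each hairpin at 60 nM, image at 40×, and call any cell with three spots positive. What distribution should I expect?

Degraded RNA is the usual fear with paraffin, but your integrity check covers that. What catches my eye is the long exposure of the sample to plenty of amplifier. Whatever the target doesn't use has hours in which to generate signal of its own, probably by sticking or by firing without a trigger.

Your amplifier is the hairpin pair. Expect strong cells in the arterioles beside the glomeruli, and possibly a scattering of weak positives elsewhere. With a three-spot cutoff, a little stray amplification could pass for widespread renin expression in the tubules. The problem is reported in human paraffin sections, so in mouse kidney it is only a suspicion.

To find out, treat hairpin concentration as adjustable, just as you would time. Keep the overnight step, since shortening it costs real brightness, and run adjacent sections at 6, 20 and 60 nM, each with a no-probe partner. Add a section without hairpins to show what is merely autofluorescence. If the hairpins are responsible, no-probe spots should decline with dilution. One laboratory finds 6 nM cleaner and still adequate for classifying human lung cells, so start there, and adopt the lowest concentration that keeps your arteriolar cells detectable.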